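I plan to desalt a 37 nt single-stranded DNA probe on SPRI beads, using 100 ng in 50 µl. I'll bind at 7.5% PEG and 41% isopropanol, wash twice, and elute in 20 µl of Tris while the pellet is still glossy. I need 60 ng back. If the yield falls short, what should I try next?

Most people would blame overdried beads, but you'll be eluting yours damp. Look earlier, to the moment when you keep what has stuck and throw the liquid away. Any capture step favours molecules with some particular property, and target that lacks it leaves with the waste. When tissue proteoglycans are collected by their charged sugar chains, for instance, cleaved pieces without chains come off the column early and are undercounted.

Your beads select by length, so the probe will mostly stay in the supernatant, and work on elution would be wasted. At 7.5% PEG, 41% isopropanol recovers about 80% of a 58-mer but only a tenth of a 37-mer. Yours needs roughly 48% just to reach half recovery.

Go to 51%, holding PEG constant. To 50 µl of sample, add 163 µl of bead suspension (20% PEG, 2.5 M NaCl) and 222 µl of pure isopropanol, which should return about 80 ng. Pipette accurately, and confirm by comparing input and eluate by fluorometry at 48%, 51% and 54%.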